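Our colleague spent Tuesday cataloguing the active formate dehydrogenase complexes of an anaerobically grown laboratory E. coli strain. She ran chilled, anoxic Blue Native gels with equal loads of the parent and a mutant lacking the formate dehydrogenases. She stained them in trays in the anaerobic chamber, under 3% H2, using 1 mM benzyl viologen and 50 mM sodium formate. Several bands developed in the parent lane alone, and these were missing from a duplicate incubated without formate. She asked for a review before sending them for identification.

A hasty review would call this catalogue incomplete because it was stained in chamber gas, and would send her off to repeat it under pure hydrogen for no benefit.

That objection belongs to hydrogenase stains driven by H2. There the gas is the substrate and also helps reactivate oxidized [NiFe] enzymes. A few percent H2 gives only a few tens of micromolar in solution, which can hide even a major complex, so such an inventory calls for a sealed vessel under 100% H2.

Her enzymes take their electrons from formate, which she supplied in the buffer at 50 mM. The chamber's hydrogen level does not limit that reaction. The chamber serves to keep oxygen away from the enzymes and the reduced dye, and extra hydrogen could only encourage unrelated hydrogenase bands. Her usual procedure is right, and she should finish it as follows.

1. Keep the existing gels, since they were run cold and anoxic with equal loads and a deletion control.
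2. Leave them in the formate and benzyl viologen solution inside the chamber, photographing at intervals until no new bands appear.
3. Compare the final images with the mutant lane and the duplicate without formate. Accept bands that require both the genes and the substrate, which excludes hydrogenases running on chamber gas.
4. Record the apparent mass of each accepted band, including the weak ones, against native markers.
5. Excise those bands and the corresponding positions in the mutant lane for mass spectrometry.
6. Propose compositions by comparing apparent masses with summed subunit masses, allowing repeated subunits and remembering that bound detergent affects the migration of membrane complexes.

The ordinary cautions apply to her report. Proteins found in one slice need not belong to one complex, small subunits may be missed, and some subcomplexes may arise during the run. The samples can go ahead as planned.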